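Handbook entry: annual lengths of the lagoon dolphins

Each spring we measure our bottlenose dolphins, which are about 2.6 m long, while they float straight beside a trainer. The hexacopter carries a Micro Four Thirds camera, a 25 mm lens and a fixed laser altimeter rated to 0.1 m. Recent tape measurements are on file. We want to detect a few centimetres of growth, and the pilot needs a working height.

1. Start at 45 m. Low images look sharper, but percentage error in height passes straight into length. Tilt and bad returns from water can make height error 0.3–0.4 m despite the rating, so expect two to three times the scatter at 16 m, with similar mean accuracy.

2. Photograph the taped animals at several heights, using separate hovers so that each has its own height error.

3. Calibrate the lens, correct for tilt and smooth spurious laser readings, because distortion and wrong ranges alter the scale.

4. Mark images repeatedly to obtain the marking error k in pixels, which sets the cost of climbing.

5. Calculate the mean and standard deviation (CV) of relative error at each height H. Fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate effective height error s and constant variation c. Pixel pitch p, focal length f and body length L are in metres.

6. Fly near H = √(Lfs/(kp)), which minimizes scatter, staying within permitted, tested heights.

7. Recheck bias, spread and landmark visibility on fresh flights, because the starting figures rest on few animals.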